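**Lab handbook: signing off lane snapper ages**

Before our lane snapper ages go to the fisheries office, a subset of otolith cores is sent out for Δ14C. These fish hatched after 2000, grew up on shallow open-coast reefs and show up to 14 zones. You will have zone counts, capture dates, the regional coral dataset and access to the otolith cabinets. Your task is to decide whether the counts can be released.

1. **Do not approve counts because they match the coral.** A colony with little scatter can still read above our fish, even near runoff. Matching it then means underageing, by around two years for 5‰.
2. **Sample material of known date.** Take 25 to 30 age-0 otoliths or adult edges, milled about 0.2 mm deep beside the sulcus, across several sites and thirty years. These show what local fish actually record.
3. **Fit Δ14C against formation midpoint.** Include 95% prediction intervals to show normal scatter.
4. **Compare the coral's level and slope with this fit.** Use overlapping years, since only measurement establishes which way the coral is displaced.
5. **Date the cores.** Subtract zones from capture year, then add the spawning fraction of the year and half the sampled period in years, because a core averages its growth period.
6. **Sum squared residuals from the otolith line for age shifts of −3 through +3 years.** This exposes consistent miscounting. Release the counts if zero fits best, and reread the sections otherwise. Record near ties, which leave a one-year error possible.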